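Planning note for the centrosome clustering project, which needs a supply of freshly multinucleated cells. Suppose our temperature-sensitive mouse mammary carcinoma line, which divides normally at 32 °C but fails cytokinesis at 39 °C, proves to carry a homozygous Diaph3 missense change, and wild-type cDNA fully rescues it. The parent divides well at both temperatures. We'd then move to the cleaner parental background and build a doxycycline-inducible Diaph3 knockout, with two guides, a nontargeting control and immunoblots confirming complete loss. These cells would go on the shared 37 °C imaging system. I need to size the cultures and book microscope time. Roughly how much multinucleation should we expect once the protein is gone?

The tempting estimate is whatever your mutant shows at 39 °C. That assumes the missense protein works when cool and fails when warm, so that removing it reproduces the failure at any temperature. The rescue would establish that Diaph3 is responsible, but would it establish that the protein is what responds to heat?

I don't think so. The allele could be inactive at both temperatures, with the cells needing Diaph3 only when warm. Other formins, such as Diaph1, might sustain the furrow at 32 °C and fall short at 39 °C. That would give the same healthy parent, conditional mutant and complete rescue. Diaph3 loss does disrupt cytokinesis at body temperature in some cell types, but nothing here places the threshold for your line below 37 °C.

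Incomplete depletion and guide artifacts are reasonably covered by your blots and controls, although neither addresses temperature. Time also works against a weak phenotype, since cells that divide successfully will tend to outgrow those that fail. Waiting longer after doxycycline may therefore add little, and the multinucleated cells you collect would be older.

I can't give you a defensible percentage. There is a substantial risk that multinucleation at 37 °C will be only slightly above the control, even with the protein gone, and I would budget on that basis for now. Before sizing cultures or booking the microscope, compare induced knockout and control cells at 32, 37 and 39 °C over two or three cycles. If only 39 °C gives a useful yield, generate the cells there and transfer them for imaging.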